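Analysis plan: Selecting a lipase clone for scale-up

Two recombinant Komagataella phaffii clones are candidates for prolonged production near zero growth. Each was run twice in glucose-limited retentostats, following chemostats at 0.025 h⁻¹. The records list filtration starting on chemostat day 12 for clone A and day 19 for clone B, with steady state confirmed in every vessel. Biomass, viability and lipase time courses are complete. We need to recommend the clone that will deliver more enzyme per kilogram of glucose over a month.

A direct ranking would credit the clones with any difference caused by their schedules. Clone A had about seven volume changes before retention, and clone B had more than eleven. In this yeast, such a delay can nearly double subsequent maintenance and lower viability and biomass yield. Neither steady state nor the small number of extra generations rules this out.

We will proceed as follows.

1. We will fit each run separately, accounting for death, with qS = μ/YXS + mS + qP/YPS. This divides glucose uptake per viable biomass among growth, maintenance and production, using maximum biomass and product yields.
2. We will report the existing comparison as confounded by chemostat duration.
3. We will repeat clone B alongside a fresh clone A control, in replicate, confirming steady state and switching on day 12. Inoculation will wait if filters are unavailable.
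4. We will select the clone by cumulative lipase per glucose consumed, using only matched runs.

We will not halve clone B's maintenance as a correction. Support for the effect comes from one strain, and its size may differ in ours.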